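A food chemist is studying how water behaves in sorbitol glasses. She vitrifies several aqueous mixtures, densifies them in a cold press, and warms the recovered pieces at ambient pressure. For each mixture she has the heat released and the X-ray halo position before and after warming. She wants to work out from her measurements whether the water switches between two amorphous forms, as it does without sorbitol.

Let x run from 0 to 1 as the sample expands. Conversion between dense and light forms gives the intensity I = (1 − x)·I_dense + x·I_light. Relaxation of one glass gives a single halo centered at roughly p = (1 − x)·p_start + x·p_end.

These models can coincide at both ends, and each releases heat equal to the enthalpy lost. If mobility sets in near water's transformation temperature, even the exotherm positions match. Her present data therefore cannot separate them.

However, two distinct glasses should unfreeze at two temperatures, whereas one relaxing glass should unfreeze at about the same temperature twice.

It follows that she should pressure-anneal to expose the dense glass's transition, scan just past the exotherm without crystallization, anneal (trying 128 K for 30 minutes), cool, and rescan. A separate, lower first-scan transition supports polyamorphism. One large shared transition matching concentrated sorbitol supports relaxation. Either product can show a large step, so the first scan carries the decision.

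Diffraction every 2 K then probes intermediate x. Because broad halos can sum to one drifting peak, it must agree with calorimetry. Evidence across laboratories is mixed, so she should check this reasoning from pure water through concentrated sorbitol.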